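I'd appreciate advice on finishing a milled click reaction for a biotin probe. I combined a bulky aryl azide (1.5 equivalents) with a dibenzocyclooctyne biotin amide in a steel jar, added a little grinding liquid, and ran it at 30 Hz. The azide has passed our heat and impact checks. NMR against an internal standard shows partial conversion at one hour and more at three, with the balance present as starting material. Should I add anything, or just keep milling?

Data like these arise when a clean bimolecular reaction is sampled before it has finished. Product accumulates, the rate falls as the partners are used up, and the mass balance stays intact.

Incomplete conversion would raise another question if you were coupling a terminal alkyne, such as a propiolamide, on copper mesh. That reaction depends on getting Cu(I) from the metal, and leaving out sodium ascorbate can make the mesh look much worse than it is. Your alkyne, however, is a dibenzocyclooctyne. Ring strain drives its cycloaddition without copper, so there is no catalyst for ascorbate to activate.

Just keep milling under the same conditions. Sample every hour or two, pausing if the jar gets warm, and stop when the alkyne is gone or conversion levels off. Scrape down any material caked in the ends of the jar. Because this alkyne can give two triazole regioisomers, add their integrals when calculating the yield. Then rinse out the jar and remove the excess azide by chromatography as usual.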